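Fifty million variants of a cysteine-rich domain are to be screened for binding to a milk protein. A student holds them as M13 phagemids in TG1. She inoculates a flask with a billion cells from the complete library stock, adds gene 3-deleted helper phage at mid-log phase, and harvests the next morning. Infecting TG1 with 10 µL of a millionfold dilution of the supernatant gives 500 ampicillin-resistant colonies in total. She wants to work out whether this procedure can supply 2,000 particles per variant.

Each colony represents one particle that delivered a phagemid, so the count measures the infectious output of whichever culture was sampled. If C colonies arise from volume v at dilution factor D, the titer is

t = C × D / v = 500 × 10^6 / 0.01 mL = 5 × 10^10 per mL.

A volume V holds tV particles shared among N clones, so average coverage is c = tV/N. Rearranging gives

V = cN/t = 2,000 × (5 × 10^7) / (5 × 10^10) = 2 mL.

This calculation can fail when t is borrowed from the parent scaffold. Libraries containing harmful variants may produce orders of magnitude less, possibly because those variants reinfect producers through F pili. That shortfall would justify electroporating library DNA into helper-bearing, F-negative cells.

Her flask, however, contained the complete library, and its yield is normal. She should continue with superinfection and pan 2 mL of buffered, blocked supernatant. Because c is an average, checking the representation of individual clones still requires sequencing.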